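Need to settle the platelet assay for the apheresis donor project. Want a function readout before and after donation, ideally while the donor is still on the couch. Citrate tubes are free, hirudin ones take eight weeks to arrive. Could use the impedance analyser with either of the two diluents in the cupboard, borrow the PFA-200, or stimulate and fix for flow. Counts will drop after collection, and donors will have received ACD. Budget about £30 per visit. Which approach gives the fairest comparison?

I'd stimulate and fix for flow, using the citrate tubes. It measures activation per platelet, so it is least affected by the falling count. Impedance and the PFA-200 both respond to count and citrate load, which could make donation look as though it impairs function.

Draw from the non-apheresis arm, discarding the first few millilitres, before donation and at a fixed time after the final return. At a consistent interval, say 10 minutes, add 5 µL blood to 45 µL HEPES-buffered saline containing antibodies and agonist. This dilution also reduces the ACD difference. Use CD61 for gating, with CD62P and PAC-1 as readouts, and run unstimulated, ADP (1 and 10 µM) and TRAP (5 and 20 µM) tubes, plus an EDTA control for PAC-1.

Incubate for 20 minutes at room temperature, add 0.5 mL of 0.2% formaldehyde and read the same day, reporting median fluorescence and percentage positive. Stain before fixing, because PAC-1 binds poorly afterwards. Pilot the doses on a few donors, and drop PAC-1 if titrated antibodies still exceed £30 per visit.

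If you must have a number at the couch, use impedance with TRAP and plain saline, five minutes after each draw, since calcium diluent can depress responses in blood this fresh. That may not hold after ACD, so pilot both diluents on split samples. For ADP, which reads low early with either diluent, wait 30 minutes and use the saline containing 3 mM CaCl₂, accepting that it only partly offsets the citrate. Either way, take a blood count with each sample.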